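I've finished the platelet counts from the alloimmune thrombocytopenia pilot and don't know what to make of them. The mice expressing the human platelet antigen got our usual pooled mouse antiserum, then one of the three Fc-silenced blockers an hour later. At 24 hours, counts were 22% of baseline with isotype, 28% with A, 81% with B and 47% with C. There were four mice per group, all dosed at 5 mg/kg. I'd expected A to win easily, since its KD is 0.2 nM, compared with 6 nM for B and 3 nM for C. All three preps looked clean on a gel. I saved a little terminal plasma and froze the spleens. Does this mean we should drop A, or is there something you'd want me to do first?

Don't drop A yet, although B is your lead for now. My best bet is that A binds tightly in the wrong place for this antiserum. It's polyclonal, and protection depends on how much of that response a blocker covers, which KD doesn't tell you.

First, run a flow competition on antigen-positive platelets. Titrate each blocker from about 0.1 to 100 µg/mL, add a subsaturating dilution of antiserum, and measure bound mouse IgG. If your secondary would recognize the blockers, label the antiserum IgG directly. Also try adding antiserum an hour before blocker, as in the mice. If A saturates the platelets but blocks poorly in both orders, it's the epitope. If it works only when added first, it may suit prophylaxis.

Repeat with at least two patient sera separately, detecting patient IgG. Mice and people can target different epitopes, so your ranking may not hold.

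If A blocks the mouse antiserum well both ways, measure blocker levels in your saved plasma, since fast clearance could call for different dosing. Run SEC too, because gels miss aggregates. Then give A alone to a few mice to see whether it lowers platelets itself, through activation or residual Fc function. Leave the spleens frozen for now.

If coverage is poor with patient sera too, drop A as a single agent, after checking whether it adds anything to B. If A blocks them well, retest all three in mice given patient IgG, piloting that dose first. With four mice per group, 28% versus 22% is no evidence of protection, so look at individual counts and confirm B with six to eight per group.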